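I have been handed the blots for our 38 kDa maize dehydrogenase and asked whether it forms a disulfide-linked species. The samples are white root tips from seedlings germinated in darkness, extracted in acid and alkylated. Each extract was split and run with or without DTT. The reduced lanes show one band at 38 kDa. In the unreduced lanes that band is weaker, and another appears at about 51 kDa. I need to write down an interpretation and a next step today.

A band at that position would worry me in leaf extract, where the abundant Rubisco large subunit can give extra nonspecific signal without reductant. These are dark-grown root tips, though, with essentially no Rubisco, so that explanation does not apply. I will read the blot in the usual way. A slower band that disappears with DTT while the monomer recovers suggests a disulfide-linked form of the dehydrogenase. I will record it as a candidate complex with a partner of roughly 13 kDa, then immunoprecipitate it to confirm its contents.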